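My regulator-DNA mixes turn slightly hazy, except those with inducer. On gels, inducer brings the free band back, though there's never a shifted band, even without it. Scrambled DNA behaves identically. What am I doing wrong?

Your protein is most likely binding DNA nonspecifically and forming aggregates too large to enter the gel. That explains the haze, the missing shift and the scrambled result. Inducer may bring the free band back simply by preventing that precipitation, with little change in operator affinity, so you can't call this release yet. A mutant that can't bind inducer wouldn't settle it, because both effects require inducer binding.

1. Lower the concentrations first, since visible haze suggests far too much material. Use 1 to 5 nM labeled probe, or about 20 nM with a sensitive stain, and titrate protein from 1 nM to 1 µM.
2. Suppress nonspecific binding by comparing 100, 200 and 300 mM KCl. With labeled probe, also add about 25 ng/µL poly(dI-dC) before the protein.
3. Check that the protein tolerates the buffer alone. If it clouds without DNA, move the pH at least one unit from its pI and add 5% glycerol.
4. Check whether the inducer stock changes the pH or adds salt or solvent, any of which could dissolve aggregates. Run a matched blank.

The quickest test is to spin a hazy mix, a protein-only sample and an inducer mix for ten minutes, then examine pellets and supernatants for protein and DNA. Both pelleting together only without inducer supports coaggregation. Image the gel wells too, since the missing DNA may be there.

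You want a discrete band that favors operator over scrambled DNA. Release is plausible if inducer turns that band into free probe, with clear wells and total signal matching the DNA-only lane. If material still sticks in the wells, try fluorescence anisotropy with a short operator duplex, in conditions where spinning removes little material. Compare Kd with no inducer, saturating inducer and a nonbinding analogue, and claim weaker binding only if the change clearly exceeds replicate scatter and the analogue's effect.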